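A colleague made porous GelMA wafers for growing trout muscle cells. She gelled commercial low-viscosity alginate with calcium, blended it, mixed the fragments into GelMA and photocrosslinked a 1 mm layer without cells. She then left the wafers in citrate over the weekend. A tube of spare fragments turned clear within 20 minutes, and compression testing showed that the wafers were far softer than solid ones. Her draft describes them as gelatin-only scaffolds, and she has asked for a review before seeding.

Neither observation supports the description "gelatin-only." The tube shows that citrate breaks calcium crosslinks, but its contents had no surrounding network to cross. The compression test cannot settle it either, since wafers soften even when much of the alginate remains. Her grade could be about 170 kDa, and chains that long may sit in GelMA through an entire weekend of washing.

I recommend repeating the preparation with chains of about 16 kDa. She should stir 20 mg/mL aqueous alginate under a cover at 80 °C for three days, dialyze it against water using 3.5 kDa tubing, and freeze-dry it before making fragments. The new wafers should receive 48 hours of 55 mM sodium citrate in PBS at 37 °C, followed by rinsing.

She also needs to see the removal directly, as the evidence for this fix is limited and laboratories do not all agree. Fluorescein-labeled wafers made from each alginate should be imaged at mid-depth before and after leaching. If the shortened version goes dark, she can write that no alginate was detected by fluorescence.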